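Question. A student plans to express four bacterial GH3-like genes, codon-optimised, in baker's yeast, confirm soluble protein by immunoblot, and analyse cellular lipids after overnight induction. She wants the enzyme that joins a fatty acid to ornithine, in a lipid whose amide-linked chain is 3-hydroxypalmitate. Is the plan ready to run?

Model answer. Failed expression is the obvious worry, but the immunoblot will reveal that. The weakness is that a foreign cell must provide the substrates, and an enzyme left unsupplied looks just like an inactive one. Here yeast must provide free fatty acid, so she risks discarding the right gene. An active GH3-like enzyme can make nothing detectable in living E. coli, possibly because free fatty acid is scarce. In yeast this is only a suspicion, which a supplemented extract would test.

She should therefore screen lysates first, alongside an empty-vector control. Each reaction needs ornithine, 5–10 mM ATP, 10 mM MgCl₂ and free fatty acid dispersed in Triton X-100, at pH 8 for 30–60 minutes at 30°C. She should run palmitate and 3-hydroxypalmitate separately, because the acid implied by the mature lipid can give a far weaker signal, although that is known from just one enzyme.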